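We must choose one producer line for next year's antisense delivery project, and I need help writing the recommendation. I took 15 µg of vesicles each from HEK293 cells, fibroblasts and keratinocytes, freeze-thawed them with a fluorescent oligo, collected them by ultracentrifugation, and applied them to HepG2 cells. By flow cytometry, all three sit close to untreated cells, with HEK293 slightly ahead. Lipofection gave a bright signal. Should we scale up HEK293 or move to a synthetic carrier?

These data cannot support either choice yet. A single spin at this scale can strip away almost the whole vesicle-bound signal, so your ranking may reflect which pellet you recovered best. The lipofection wells never faced that loss.

Repeat the comparison without cleanup. For each producer, combine the same vesicle mass, between 15 and 50 µg, with 1 nmol of oligo in 20 µL of DMEM, and freeze-thaw three times. Transfer everything to about 100,000 cells, making the volume 250 µL with medium containing vesicle-depleted serum. Add a vesicle-free condition at the same 4 µM oligo, matching the input rather than an estimated loaded dose. Keep your untreated and lipofection wells.

Wash and measure the cells at 4 hours. Rank producers by fluorescence above the vesicle-free condition, and report the positive fraction too. If the gaps are narrow, titrate vesicle mass, since natural vesicles may deliver only modestly.

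The spin loss is not widely documented, so test it by comparing fluorescence on latex capture beads before and after pelleting. Confirm antisense activity separately before committing, because uptake does not establish cytosolic access.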